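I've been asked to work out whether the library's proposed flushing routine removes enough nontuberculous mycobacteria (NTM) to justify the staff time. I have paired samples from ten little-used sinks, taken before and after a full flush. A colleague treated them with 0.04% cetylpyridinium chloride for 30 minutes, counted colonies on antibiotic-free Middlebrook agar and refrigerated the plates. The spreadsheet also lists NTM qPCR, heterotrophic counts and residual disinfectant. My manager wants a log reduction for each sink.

These counts arise from whatever survives pretreatment and then grows. When standing water carries a heavy bacterial load, most survivors may be competitors. NTM can make up under a tenth of such colonies, compared with three quarters or more in clean water. A drop after flushing could therefore mostly reflect other bacteria washing out.

Falling qPCR wouldn't reassure me, because both groups can accumulate during stagnation. I'll screen by heterotrophic counts instead, taking thousands per mL as a loose warning to check against my isolates.

For every sample, I'll randomly subculture at least 10% of colonies and identify them by MALDI-TOF, with bead beating and a mycobacterial library and control. Unknowns go for sequencing. Each count then gets multiplied by its own ratio of NTM isolates to isolates analyzed. A shared ratio would simply cancel out.

My answer is log10(adjusted before ÷ adjusted after). If n picks contain no NTM, the share could still be about 3/n, so I'll pick more. Where adjusted counts are low despite high qPCR, I'll show both and flag the reduction as unreliable, since overgrowth can hide NTM.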